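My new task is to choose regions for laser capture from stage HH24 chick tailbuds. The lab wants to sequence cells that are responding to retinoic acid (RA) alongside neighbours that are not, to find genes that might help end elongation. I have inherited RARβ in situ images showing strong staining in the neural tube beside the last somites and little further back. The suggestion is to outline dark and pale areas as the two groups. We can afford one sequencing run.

The whole gene list depends on those outlines, and RARβ would put responding cells in my negative group. At this stage it is weak in the tailbud even though RA is being made and is acting there. I would mostly end up comparing trunk with tailbud. The dark neural tube tells me that the hybridisation worked, but says nothing about sensitivity further back.

I need a Crabp2 map instead. That gene carries DR1/DR2 response elements, while RARβ carries DR5, a plausible but unproven reason for their different behaviour.

First, I will make an antisense probe from the roughly 414-base coding region with short flanks, verifying that the clone is not Crabp1. I will stain matched siblings for Raldh2 and Cyp26a to place the sources and sinks.

Second, I will test the readout in the tailbud itself. Matched HH19-22 explants will spend 24 hours in vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans RA (100 nM), with all stains developed side by side. Antagonists should weaken Crabp2 in roughly three quarters of specimens, disulfiram should also weaken it, and RA should strengthen it. I will not book the sequencing on induction alone, since only inhibition shows that the normal pattern needs RA.

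Third, I will section HH24 embryos in medial sagittal, lateral sagittal and transverse planes, scoring mesoderm progenitors and the two parts of the chordoneural hinge individually. I expect staining in the progenitors, including the most medial, and in the neural hinge, with the distal notochord spared.

Finally, I will outline as responding only the domains that faded under inhibition. The evidence behind this marker is qualitative and it may miss some cells, so I will call the others Crabp2-negative. I will also keep tissue types separate, since a difference between neural tissue and notochord need not be caused by RA.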